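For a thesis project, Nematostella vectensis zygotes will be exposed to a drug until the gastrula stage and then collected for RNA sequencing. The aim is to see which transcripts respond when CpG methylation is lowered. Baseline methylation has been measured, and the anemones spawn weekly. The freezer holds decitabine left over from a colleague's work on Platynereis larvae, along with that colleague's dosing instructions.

Most people would start with the decitabine, since it demethylates both mammalian cells and Platynereis larvae.

Question 1. Why is that a poor guide?

Cytidine analogs transfer badly between species and stages. Even in another annelid, Owenia, decitabine blocks cleavage, 5-azacytidine causes defects without detectable demethylation, and zebularine yields only a few percent loss. In Nematostella embryos, all three are highly toxic and weakly effective.

Question 2. How should the drug be picked?

Compare several at once against matched solvent, including zebularine and the non-nucleoside GSK-3484862. At 5 µM, expect the latter to remove most methylation while leaving these embryos looking normal. Results vary between labs, so verify this in three or more crosses by shallow enzymatic methyl sequencing with conversion controls. Take the lowest reliably demethylating dose that preserves gastrulation and body plan.

Question 3. How many crosses should follow?

Use about 8(s/d)² + 2 for 80% power to detect the loss, with d the pilot's average loss and s the standard deviation of control-minus-treated differences. A small loss is usable, but demands more crosses at the same variability.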